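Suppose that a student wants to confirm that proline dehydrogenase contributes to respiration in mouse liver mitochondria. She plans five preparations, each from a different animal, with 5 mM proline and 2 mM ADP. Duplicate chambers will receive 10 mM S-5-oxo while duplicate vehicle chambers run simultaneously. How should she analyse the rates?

Ageing of the preparations need not trouble her, since treated and control chambers run together. Her analysis does, however, treat response to a compound as evidence about an enzyme, and no statistical test can rescue that inference in a tissue where the compound is ineffective. Mouse kidney is such a tissue for S-5-oxo. Its proline-driven respiration is essentially unaffected by 10 mM, for no known reason, although THFA inhibits in both kidney and liver. A negative result there would not exclude the enzyme.

This student is using only liver, at the very proline and inhibitor concentrations at which S-5-oxo works. The ordinary analysis therefore applies. She should average the duplicates, calculate the treated minus vehicle difference for each mouse, and run a paired test with five as the sample size. She can report the mean decrease and its confidence interval as evidence of the enzyme's contribution.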